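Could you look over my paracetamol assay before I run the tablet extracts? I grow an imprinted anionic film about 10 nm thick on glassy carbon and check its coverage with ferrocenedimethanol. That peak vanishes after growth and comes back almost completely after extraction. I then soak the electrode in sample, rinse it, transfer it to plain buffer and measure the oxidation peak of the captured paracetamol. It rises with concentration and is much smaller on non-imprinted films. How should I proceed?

Go ahead with an ordinary calibration. Nearly complete ferrocenedimethanol recovery matters when binding is inferred from a fall in that probe's current. Such an assay needs a probe that the emptied film still holds back, often ferricyanide. Your signal comes from oxidizing the captured paracetamol itself, so it needs no remaining barrier to a dissolved probe.

Fix the soak, rinse and transfer times, plot paracetamol peak current against standard concentration, and dilute the extracts into that range. Keep the non-imprinted controls, and check a blank and a spiked extract.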